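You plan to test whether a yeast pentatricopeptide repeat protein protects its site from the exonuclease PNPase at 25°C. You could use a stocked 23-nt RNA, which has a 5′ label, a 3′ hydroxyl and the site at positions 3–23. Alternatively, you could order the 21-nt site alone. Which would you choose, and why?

Model answer: Spare sequence matters if it makes the signal depend on more than binding, since added requirements hide real activity. Similarly, judging an RNA-cutting enzyme's side effects by ribosomal RNA breakage misses enzymes that disturb only other RNAs.

With PNPase, a 3′ tail can let the enzyme engage and then digest through a bound site, probably by displacement. Eight nucleotides apparently suffice for one yeast protein, although laboratories differ and a negative on tailed RNA needs checking.

This requires sequence downstream of the site, because PNPase enters at the 3′ end. Here both spare nucleotides lie upstream. The stocked RNA already ends within the recommended 0–1 nt of the site, and the new one would present an identical end.

I would use the stock and score full-length survival with the ordinary protein-only, BSA and nonbinding RNA controls. Boundary mapping would be a separate job for tailed RNA and Dis3.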